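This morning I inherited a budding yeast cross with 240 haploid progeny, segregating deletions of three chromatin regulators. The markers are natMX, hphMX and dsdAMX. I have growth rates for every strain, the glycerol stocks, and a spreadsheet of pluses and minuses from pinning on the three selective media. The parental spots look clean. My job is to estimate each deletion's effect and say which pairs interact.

A quick fit could understate every term involving the dsdAMX deletion, or invent an interaction if sick double mutants grow poorly on D-serine and get called noncarriers. Even random, symmetric errors scale those terms by about 1 − 2e, so an error rate of a tenth costs a fifth. D-serine scoring can fail much more often than antibiotic scoring, and clean parents can't vouch for recombinant progeny. With so little evidence on the rate, I need my own.

I'll therefore do colony PCR at that locus on all 240 stocks. Flanking, cassette and native-gene primers will give one product size per allele, checked against both parents and a water blank. I'll rerun failures, and restreak and check ploidy wherever both products appear.

For natMX and hphMX, I'll sample about 30 strains across classes, expanding to all upon a confirmed error.

Then I'll map mismatches by direction, plate and background, and retest single colonies. Plate, PCR and final calls stay separate, with unresolved ones missing. I'll recheck ratios and fit only the final calls.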